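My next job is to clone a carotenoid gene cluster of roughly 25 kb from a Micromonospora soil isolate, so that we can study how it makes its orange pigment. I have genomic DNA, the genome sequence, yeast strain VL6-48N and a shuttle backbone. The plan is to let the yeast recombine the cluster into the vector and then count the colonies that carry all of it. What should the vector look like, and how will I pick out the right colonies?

I need efficient recombination and a way to kill empty vector. The obvious design puts 50 bp hooks between the ADH1 promoter and URA3, but for some Streptomyces clusters that gives no clones. I can't stretch the hooks, since the gap tolerates only about 130 bp in total. Long arms without counter-selection give mostly empty vector for those same clusters. Putting long arms outside the whole cassette lets me have both features.

First, I'll choose a digest that leaves the cluster on one fragment and amplify about 1 kb from each boundary within it, keeping genomic order and orientation.

Second, I'll assemble left arm, ADH1 promoter, a short linker with a unique PmeI site, URA3 and right arm, in a backbone with no other URA3.

Third, I'll cut with PmeI. The arms won't be at the tips, but they work from there. Simple rejoining restores URA3 expression, so 5-fluoroorotic acid (5-FOA) kills the cell. Recombination at both arms swaps the cassette for the cluster, and the cell lives.

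Fourth, I'll transform VL6-48N spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA, selecting for the backbone's yeast marker on 1 mg/ml 5-FOA.

Fifth, I'll test colonies by PCR for both ends and the middle of the cluster, since some background survives.

Can I count on this? For closely related Streptomyces clusters, in one yeast strain and vector family, it makes most clones correct even where hooks give nothing. That advantage isn't established in other genera, so for Micromonospora it is something to try, with a check. I'll build the hook vector too, transform equal amounts of each using the same spheroplasts and digest, and plate both on 5-FOA. Whichever gives more correct clones is the one I'll carry forward.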